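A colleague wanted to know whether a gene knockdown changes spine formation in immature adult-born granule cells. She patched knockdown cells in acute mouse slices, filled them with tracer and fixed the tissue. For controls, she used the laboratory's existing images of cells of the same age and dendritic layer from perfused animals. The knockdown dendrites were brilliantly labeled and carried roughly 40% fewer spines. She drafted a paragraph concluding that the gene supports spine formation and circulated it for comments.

Every knockdown cell was sliced and patched, whereas every control was fixed by perfusion. That difference could explain the whole deficit, because young granule cells filled in slices can show nearly half their spine density missing without any treatment.

The brilliant labeling does not rescue the conclusion. Brightness helps detection, but it cannot restore spines that may have retracted during handling. Nor can she argue that slicing should have added spines, since that expectation comes from unpatched CA1 neurons.

As a first check, she should multiply the control mean by 0.56. Her knockdown cells, at about 0.6 of control, sit close to this prediction for no effect. The factor is thinly supported and its mechanism is unproven, so it cannot substitute for proper controls.

She should now fill control cells alongside knockdown cells, matching time since slicing, filling duration and fixation, and calculate the knockdown-to-control ratio within that preparation. Perfusing some knockdown animals would supply a second ratio to check against it. The two sets of densities must stay separate, and the claim should wait.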